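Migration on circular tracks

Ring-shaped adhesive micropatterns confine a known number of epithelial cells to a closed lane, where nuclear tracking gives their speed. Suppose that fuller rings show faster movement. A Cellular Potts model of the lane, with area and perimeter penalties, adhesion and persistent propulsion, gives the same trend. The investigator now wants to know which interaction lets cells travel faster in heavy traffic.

First establish that the simulated cells remain whole. Size penalties do not keep a cell's pixels joined, so propelled cells can split and slip through neighbours that should block the lane. Colour cells individually and count each one's connected pieces at every occupancy. Then rerun all occupancies with a connectivity constraint, changing nothing else, and confirm that a lone cell still moves realistically. The trend can reverse. If the speed-up vanishes with the fragments, treat it as an artefact. Be especially suspicious when speed rises without any gain in directional persistence.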